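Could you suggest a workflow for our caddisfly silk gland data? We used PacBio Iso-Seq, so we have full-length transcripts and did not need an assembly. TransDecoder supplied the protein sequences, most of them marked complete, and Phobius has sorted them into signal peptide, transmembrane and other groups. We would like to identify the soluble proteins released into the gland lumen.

Revisit the transmembrane group before dropping it. Even on full-length reads, TransDecoder can pick a start too far upstream, making Phobius mistake a signal peptide for a helix. Take proteins lacking a signal peptide whose helix starts within approximately 70 residues, a provisional cutoff. Trim each to the closest methionine preceding that helix, where one exists, and run Phobius again. Add those that gain a signal peptide to your positives, then remove proteins with remaining helices. Mark the additions and check their starts against homologs, since trimming can disguise genuine anchors.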